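Dear student,

Finding no clots in a rat's brain a day after injecting tiny ones into its artery, you might decide that none had arrived. Yet they can lodge, block vessels and disappear within that day, by a route that remains unknown.

Deleting a gene needed by mouse sperm precursors can mislead similarly. Cells that lose the protein die and probably aren't replaced, so late samples mostly contain cells that escaped, and the deletion looks inefficient. In both cases, the evidence has gone before anyone looks. Now to your plan.

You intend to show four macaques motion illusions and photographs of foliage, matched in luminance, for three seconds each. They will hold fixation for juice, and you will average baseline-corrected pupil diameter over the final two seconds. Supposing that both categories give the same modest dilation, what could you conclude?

Your score also begins well after the trigger, leaving time for a passing difference to fade. The image corresponds to the injection, and your averaging window to the delayed tissue sample. Human pupils can distinguish such categories from about 350 ms, constricting to illusions and starting to recover near one second. I only suspect this in macaques, but equal late means would not establish equal responses.

Unlike those experimenters, you need no extra animals to look earlier. Keep the first second, which may hold more than light reflex, and score the whole presentation. Find where the traces separate in pilot recordings, then compare early slopes within each monkey, taking 400–650 ms as a first guess. Finally, include non-illusory patterns matched in colour, shape, contrast and spatial frequency. If those features explain a dip, the controls should produce it too.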